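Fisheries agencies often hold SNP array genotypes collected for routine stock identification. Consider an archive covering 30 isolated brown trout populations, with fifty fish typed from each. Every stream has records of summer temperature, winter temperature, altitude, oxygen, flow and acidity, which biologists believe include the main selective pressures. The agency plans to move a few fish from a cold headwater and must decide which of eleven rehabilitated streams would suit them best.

The streams can be ranked by geometric genomic offset, with effects estimated one variable at a time. Although the archive contains 1,500 fish, it represents only 30 environments. A model containing every predictor must distinguish temperature from altitude and oxygen on that narrow basis, and its unstable estimates may predict establishment less well than environmental distance alone. Single-variable models repeat shared signal, usually a milder fault when the causal variables are present.

Convert the filtered genotypes to population frequencies and select the number of latent factors by genetic PCA. Scale sampled and candidate streams with the sampled streams' means and standard deviations. Fit six latent factor mixed models, one for each variable, and place their coefficient vectors side by side in B. With L markers and a vector d of differences between headwater and candidate, evaluate dᵀBᵀBd/L, keeping the off-diagonal entries of BᵀB. Smaller values indicate better prospects.

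The benefit has yet to be demonstrated in real introductions. Analysts should therefore omit each population in turn and see whether the same streams remain on top.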